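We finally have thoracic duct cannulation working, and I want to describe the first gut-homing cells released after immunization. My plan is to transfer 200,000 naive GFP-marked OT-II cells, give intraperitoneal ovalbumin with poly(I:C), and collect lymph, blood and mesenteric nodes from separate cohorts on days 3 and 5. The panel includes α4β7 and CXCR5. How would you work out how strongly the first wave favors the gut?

Most people would plot α4β7 over time at that one dose and treat the early peak as normal biology, but a large transfer probably exaggerates that peak. Compared with 5,000 cells, 50,000–200,000 raise the day 3 α4β7+ fraction in the nodes, opposite to what competition for dendritic cells implies. The later decline will not tell you the size of this bias.

Keep the large transfer for collecting early lymph, and add identically immunized groups given 5,000 and 50,000 cells. Compare mesenteric nodes, because early blood is too sparse at the lowest dose. On each day, subtract the 5,000-cell percentage from each higher-dose percentage and calculate confidence intervals. Expect an α4β7 excess on day 3 that fades by day 5, with no detectable CXCR5 shift.

Before attributing anything to exit rates, weigh terminal blood and divide each subset's donor cells per gram by its donor count in the nodes. Similar ratios argue against altered egress, though survival and tissue entry contribute. Report your first wave as dose-dependent, beside the low-dose node control.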